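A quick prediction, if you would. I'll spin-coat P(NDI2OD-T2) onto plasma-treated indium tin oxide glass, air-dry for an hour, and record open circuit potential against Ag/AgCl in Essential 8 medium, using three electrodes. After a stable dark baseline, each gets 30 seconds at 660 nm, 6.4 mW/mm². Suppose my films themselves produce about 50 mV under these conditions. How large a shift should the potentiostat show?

The measurement subtracts the dark potential from the illuminated potential of the same electrode, so I need to ask whether everything except the film's response stays constant. The reference offset and liquid junction potential cancel if they hold steady for 30 seconds. At open circuit almost no current flows, so there is no appreciable voltage drop across the ITO or medium, and a normal high-impedance potentiostat input should barely load the film.

The first thing that might not cancel is the reference, since Ag/AgCl can respond to light. Silver chloride absorbs mainly in the ultraviolet and violet, though, and any response at 660 nm should be small. It would need to reach tens of millivolts to change my prediction, which is unlikely, especially with the reference outside the beam.

Temperature also differs between light and dark. At 6.4 mW/mm², I roughly estimate that the film surface could warm by a few degrees in 30 seconds. Electrode potentials typically move by about a millivolt per degree or less, so that might contribute a few millivolts, which is small beside 50.

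Finally, Essential 8 contains bicarbonate and becomes more alkaline as it loses carbon dioxide in room air. That happens over many minutes, however, and the stable dark baseline already shows that any resulting drift is too slow to matter during one exposure.

I expect the potentiostat to show a shift of about 50 mV in magnitude from the dark baseline, with some variation between the three films. It should develop during illumination and relax back, possibly more slowly, once the light goes off. No correction for electrode area or the Ag/AgCl offset is needed.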